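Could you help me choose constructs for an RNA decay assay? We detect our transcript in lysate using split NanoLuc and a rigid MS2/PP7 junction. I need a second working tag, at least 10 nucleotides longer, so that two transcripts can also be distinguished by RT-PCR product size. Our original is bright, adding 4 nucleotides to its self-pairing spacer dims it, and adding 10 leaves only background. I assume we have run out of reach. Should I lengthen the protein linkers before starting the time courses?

Light from a rigid tag depends on which way the hairpins face, so it can disappear and return as the spacer grows. Your 10 nucleotides make about five base pairs. At 33 degrees per pair, that is nearly a half turn, with only 1.4 nm of extension. Longer linkers are unlikely to fix that, but a longer spacer may.

1. Fold the complete tags to confirm the pair counts and check the dark one for misfolding.
2. Build additions of 18, 20, 22 and 24 nucleotides. Halving and multiplying by 33 gives about 300, 330, 360 and 400 degrees.
3. Compare them with your existing tags at equal RNA amounts, as fold change over reporter alone. A binding-defective control should stay dark. Expect partial recovery, but confirm it, because this behavior is known from only one scaffold family.
4. Titrate the best new tag and the original. Run the decay assay where light tracks RNA amount, since excess RNA separates the reporter halves.
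5. Normalize each background-subtracted time course to its own starting value, so that the dimmer tag is not mistaken for a scarcer transcript.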